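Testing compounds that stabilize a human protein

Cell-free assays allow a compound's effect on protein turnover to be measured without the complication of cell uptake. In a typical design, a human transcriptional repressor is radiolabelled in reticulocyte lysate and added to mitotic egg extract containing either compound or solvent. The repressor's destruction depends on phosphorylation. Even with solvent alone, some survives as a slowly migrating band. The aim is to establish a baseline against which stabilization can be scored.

Part of that baseline may originate in the translation tube. Reticulocyte kinases can preload a protein with phosphates, hastening its conversion in extract to a hyperphosphorylated species that resists destruction. The inflated baseline then leaves less room to detect stabilization. Support for this mechanism is limited to a single muscle protein, so each new substrate needs its own comparison.

Before testing compounds, set aside some translation and expose the rest to immobilized alkaline phosphatase for 30 minutes at 37°C. Adjust the quantity of beads until the repressor runs at its fastest position. Free enzyme is unsuitable because it would continue working in the extract. Pass both preparations through desalting spin columns, which retain the beads and free methionine.

Combine 2 µL of each with 18 µL of the same extract at 25°C, keeping counts and lysate content similar. Sample for an hour, expressing the combined signal of all forms relative to its initial value. If dephosphorylation delays the uppermost band and lowers the plateau, use treated substrate for compound testing. If the curves agree, untreated material will serve.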